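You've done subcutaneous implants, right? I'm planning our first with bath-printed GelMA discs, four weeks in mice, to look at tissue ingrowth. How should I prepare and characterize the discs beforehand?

I haven't done implants myself, but I'd prioritize open pores and clean material, since solid GelMA usually admits few cells in four weeks.

1. Print discs about 6 mm across and 2 mm thick, with connected 300 to 500 µm pores. Start around 7 to 10% GelMA with 0.25% LAP, keeping the lot and light dose constant.
2. Work aseptically with low endotoxin GelMA, warm filtered ink and a sterile bath. Autoclaving or irradiating finished discs changes their properties.
3. Cure, release, and wash in sterile PBS for 24 to 48 hours with several changes, at 37 °C for a gelatin bath. Residue can block pores and provoke inflammation.
4. Measure swollen dimensions, pore size, compressive modulus, swelling ratio and collagenase degradation on three to five spare printed discs per test, across print batches. GelMA printed in a gelatin microparticle bath can be over ten times softer than cast, probably because trapped particles melt out and leave pores, so check that the discs survive handling.
5. Check sterility, extract cytotoxicity and endotoxin on finished discs, since contamination can masquerade as a material response.

Include solid cast discs as controls, ideally exposed to the same bath and washes. Measure their modulus too, since ingrowth differences could reflect stiffness as well as pores. Under your approved animal protocol, pilot a few mice to check that the discs persist and to size the main study. If they vanish, increase concentration or crosslinking; if ingrowth is poor, check pore patency and try a softer gel only if the pores are holding open.

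Keep unimplanted discs for baseline histology, and harvest implants with the overlying skin to preserve orientation. Plan on H&E, trichrome, CD31 and F4/80 staining.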